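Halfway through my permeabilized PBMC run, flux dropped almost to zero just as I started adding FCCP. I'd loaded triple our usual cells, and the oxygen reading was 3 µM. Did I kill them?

Probably not. They ran out of oxygen. A reading of 3 µM is effectively empty, allowing for a small zero calibration error, and triple the cells drain the chamber three times as fast. A few minutes of that is often recoverable.

If the run is still going:

1. Stop adding FCCP and lift the stopper to leave an air gap, with the stirrer on, until oxygen reaches about 150 to 180 µM.
2. Close it without trapping bubbles and allow about five minutes to settle. If flux returns to at least its earlier level, resume titrating.
3. If it stays low, add 10 µM cytochrome c, unless it's already in. A clear rise suggests outer membrane damage. No recovery suggests excess FCCP or deeper injury, and you'll need a fresh aliquot.

Earlier stable readings taken above roughly 20 to 30 µM oxygen should be usable. Discard the oxygen-starved stretch, and repeat the uncoupled measurement if you can, since even a recovered rate may be an underestimate.

Next time, use your usual cell number or reoxygenate at around 50 to 60 µM, and top up just before FCCP, when consumption is about to peak. If you keep the higher density, recheck your permeabilizer dose.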